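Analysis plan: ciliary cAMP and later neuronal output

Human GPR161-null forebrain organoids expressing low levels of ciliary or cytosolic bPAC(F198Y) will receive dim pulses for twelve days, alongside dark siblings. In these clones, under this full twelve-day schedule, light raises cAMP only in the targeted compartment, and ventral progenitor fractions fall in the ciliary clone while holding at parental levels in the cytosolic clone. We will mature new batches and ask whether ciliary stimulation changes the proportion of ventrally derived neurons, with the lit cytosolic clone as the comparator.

A hasty comparison of the two lit groups alone would confuse the effect of stimulation with any baseline difference between clones. We will therefore include each clone's dark siblings in the estimate.

We also considered whether the comparator could itself be dorsalised. That happens when a strongly expressed cytosolic cyclase is illuminated for long periods, because sustained cAMP elevation can counteract GPR161 loss from outside the cilium. Here, specificity has been demonstrated for both cAMP and progenitor fate in the same clones, at the dose and duration we will use. The cytosolic arm is a valid comparator, and we will analyse it as one.

The outcome will be the fraction of neurons with ventral identity in each organoid, scored blind. We will fit construct, light, their interaction and differentiation batch. The primary estimate will be the dark-minus-lit difference in the ciliary clone, less that difference in the cytosolic clone, with a 95% confidence interval. We will interpret it as the effect of ciliary rather than cytosolic stimulation under this schedule.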